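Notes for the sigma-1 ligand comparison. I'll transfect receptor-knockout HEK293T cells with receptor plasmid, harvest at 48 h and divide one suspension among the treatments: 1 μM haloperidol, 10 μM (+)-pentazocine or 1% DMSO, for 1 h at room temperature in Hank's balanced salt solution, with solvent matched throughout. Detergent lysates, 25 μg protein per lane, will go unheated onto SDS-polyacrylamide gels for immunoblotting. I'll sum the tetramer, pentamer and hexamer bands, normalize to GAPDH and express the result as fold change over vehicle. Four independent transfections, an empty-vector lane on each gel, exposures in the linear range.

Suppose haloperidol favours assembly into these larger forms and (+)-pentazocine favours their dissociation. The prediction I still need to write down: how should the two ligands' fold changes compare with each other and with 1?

The readout is oligomer signal relative to GAPDH, so it measures the amount of large complexes per unit of cell protein. It would also move if a ligand changed the total amount of receptor while leaving the assembled fraction alone.

For that to matter, the ligands would have to add or remove a substantial share of the receptor during the incubation. The pool has accumulated over 48 h, and the treatment lasts just 1 h at room temperature in a salt solution without amino acids, where synthesis and degradation are both slow. Sigma-1 is also a fairly long-lived membrane protein. Even with a half-life as short as 12 h, only about 6% would turn over in an hour, so a rough ceiling under these conditions is a few percent. Stabilization by ligand could matter overnight at 37 °C, but has little opportunity here. All treatments come from one suspension, so they also start with the same transfection efficiency and receptor content. Clear changes in the summed bands can therefore be read as redistribution between forms.

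Prediction: haloperidol should give a fold change above 1, and (+)-pentazocine a fold change below 1, with vehicle equal to 1 by definition. Both concentrations are far above the ligands' nanomolar affinities, so both should occupy most of the receptor despite the tenfold difference in dose.

With haloperidol, the tetramer, pentamer and hexamer sum should rise at the expense of smaller forms. With (+)-pentazocine, that sum should fall as receptor moves into the smaller forms. The two effects need not be equal in size, since each depends on how much receptor is already assembled in vehicle. I'll calculate each ratio against the vehicle from the same transfection and summarize the four on a log scale.

Expected order: haloperidol > 1 > (+)-pentazocine.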